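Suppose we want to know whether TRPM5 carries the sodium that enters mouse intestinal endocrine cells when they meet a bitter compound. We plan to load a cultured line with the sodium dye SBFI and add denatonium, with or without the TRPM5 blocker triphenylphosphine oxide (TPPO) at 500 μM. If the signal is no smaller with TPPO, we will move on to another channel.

Start from what each well contains. Let R be the resting signal, A the agonist response, f the fraction of that response blocked, and B the blocker's own effect. If these add, solvent gives R, agonist gives R + A, blocker gives R + B, and the combination gives R + B + (1 − f)A.

The planned comparison therefore measures B − fA, and a positive B can conceal inhibition. In human HGT-1 gastric cells, 500 μM TPPO itself raises the SBFI signal, possibly through other ion channels. Adding it to caffeine roughly doubles a response that TRPM5 knockdown largely removes.

To learn whether the mouse cells have such a term, run all four conditions together, with matched solvent, at 500 μM and two lower doses. Add dye-free TPPO wells to measure background. Where a dose expected to block moves neither baseline nor background, compare combination minus blocker with agonist minus solvent, and count a reduction as support for TRPM5.

Keep TRPM5 on the list, and if no dose qualifies, test it by verified siRNA knockdown against mock and non-targeting controls.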